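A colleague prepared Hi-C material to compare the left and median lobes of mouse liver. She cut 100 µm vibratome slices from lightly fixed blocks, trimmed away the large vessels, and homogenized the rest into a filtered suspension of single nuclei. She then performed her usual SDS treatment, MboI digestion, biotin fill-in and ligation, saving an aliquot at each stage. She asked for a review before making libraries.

Slice thickness matters when MboI has to act within intact fixed tissue, as when floating sections are processed for later microdissection. In that setting, digestion of liver is poor above about 10 µm, and the remedy is to cut at 8–10 µm and rely on fixation to hold the sections together.

Here, the slices were reduced to single nuclei before any enzyme was added. Each nucleus was directly bathed in the reaction mixture, so the original 100 µm has no bearing on digestion. Cutting thinner would only have chopped more nuclei into pieces. Her standard preparation is appropriate.

She should continue with the ordinary quality check by reversing the crosslinks in her aliquots, purifying the DNA and running it on an agarose gel. The undigested sample should be large, the digested sample should form a shorter smear, and the ligated sample should move back up to a high-molecular-weight band. If both lobes show that pattern, she can shear the DNA, capture the biotinylated junctions and build her libraries as planned.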